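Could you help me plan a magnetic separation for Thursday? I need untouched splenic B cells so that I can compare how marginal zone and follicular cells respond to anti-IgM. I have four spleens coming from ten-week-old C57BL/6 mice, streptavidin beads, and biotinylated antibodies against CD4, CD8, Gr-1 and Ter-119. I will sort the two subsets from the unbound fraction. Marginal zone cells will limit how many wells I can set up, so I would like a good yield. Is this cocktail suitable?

Yes, use the cocktail as it stands. Anti-CD4 is a concern when the spleen comes from a rat. Most rat marginal zone B cells carry surface CD4, nearly half at about T-cell levels, so the beads would be expected to take many of them while sparing follicular cells. Your animals are mice, whose marginal zone B cells are CD4-negative. The usual procedure applies.

1. Press each spleen through a 70 µm strainer into cold separation buffer. Lyse the red cells briefly, wash, and filter again so that clumps do not trap B cells.
2. Count the viable cells and keep a small aliquot as your input sample.
3. Block Fc receptors, then add all four antibodies, including anti-CD4, at their titrated concentrations. Incubate in the cold and wash away free antibody, which would otherwise occupy the streptavidin.
4. Add beads in the amount the supplier specifies, apply the magnet, and collect the unbound fraction. Count it.
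5. Stain this fraction and the input aliquot with a viability dye and antibodies to B220, CD21 and CD23. Leave anti-IgM out of the sorting stain, since you intend to stimulate through that receptor.
6. Gate live, single, B220-positive cells. Sort marginal zone cells as CD21-high and CD23-low, and follicular cells as CD21-intermediate and CD23-high. These gates also exclude most non-B cells that escaped the beads.
7. Rerun a little of each sorted population to confirm purity, then plate equal numbers of viable cells.

For your yield records, multiply each sample's viable count by the fraction of live cells in each subset, then divide output by input. Expect far fewer marginal zone cells than follicular cells, because they are a small minority in mouse spleen to begin with. Plan the number of wells around that smaller count.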